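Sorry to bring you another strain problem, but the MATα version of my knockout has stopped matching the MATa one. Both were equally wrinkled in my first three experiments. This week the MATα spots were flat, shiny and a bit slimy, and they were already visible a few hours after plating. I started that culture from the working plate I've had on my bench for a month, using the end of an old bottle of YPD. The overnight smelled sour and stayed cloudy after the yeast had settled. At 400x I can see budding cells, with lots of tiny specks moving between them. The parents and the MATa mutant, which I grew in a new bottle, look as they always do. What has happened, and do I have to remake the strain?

Your culture almost certainly has bacterial contamination, and you shouldn't need to remake the strain. The sour smell, fast slimy growth and moving specks all fit. The old YPD is the likeliest source, followed by the bench plate.

1. Discard the overnight and exclude this week's MATα results.
2. Streak from your frozen stock onto fresh YPD. If you have none, streak from the bench plate onto YPD with about 50 µg/ml chloramphenicol, purify twice, confirm the deletion by PCR and freeze it.
3. Repeat with all strains grown in the same fresh, antibiotic-free YPD, checking them under the microscope before spotting.

To find the source, incubate some old YPD uninoculated at 30°C for two days before discarding the bottle. Cloudiness implicates the medium.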